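Dear colleague,

Things we call inactive often retain some activity, and abundance or sensitive detection can make it count. Immunologists have a mutant of the chaperone TAPBPR that cannot grip its folded target. Overexpress it, and it still helps that target reach the cell surface, probably by assisting molecules that are not yet folded.

Likewise, Pichia yeast are supposed to make an engineered protein only when given methanol. A strong secretor can nevertheless stain just as darkly on a colony blot without it, probably because modest production accumulates and saturates the stain. Neither negative is really zero.

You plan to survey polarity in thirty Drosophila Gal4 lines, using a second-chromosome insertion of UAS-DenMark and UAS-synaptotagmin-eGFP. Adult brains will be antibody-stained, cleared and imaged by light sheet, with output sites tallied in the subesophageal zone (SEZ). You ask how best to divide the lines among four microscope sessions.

Your undriven reporter resembles the uninduced yeast most closely, with antibodies again supplying the gain. Any leak could credit all thirty lines with outputs they lack. The third-chromosome version can give aberrant green SEZ staining with unrelated drivers, probably independently of Gal4. The evidence is sparse, and for your insertion I have only a suspicion.

Begin the first session with progeny of your reporter crossed to flies without Gal4, prepared and imaged exactly like the rest. If their SEZ is blank, divide the lines as convenient. If not, include such brains in every session, and tally only puncta that clearly exceed them and track your neurons' branches.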